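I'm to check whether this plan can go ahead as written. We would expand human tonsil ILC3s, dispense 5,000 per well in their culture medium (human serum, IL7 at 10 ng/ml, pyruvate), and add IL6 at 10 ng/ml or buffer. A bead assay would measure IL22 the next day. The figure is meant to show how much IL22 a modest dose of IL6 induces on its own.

The wells differ in just one thing, which is reassuring until I list what they share. One shared ingredient acts on a receptor. If it turns up the cells' response to something else, I'll see nothing in the controls and the whole benefit in the treated wells.

So my buffer wells are really IL7 alone, and my IL6 wells are really a combination. Their difference includes any cooperation, and our figure could make a feeble stimulus look convincing. Is that plausible? IL7 does amplify IL6-driven IL22 in one mouse line, while barely inducing it alone. For tonsil cells I have to find out.

I'll wash the IL7 away and run buffer, IL6, IL7 and both, with 10 ng/ml IL23 as a positive control in each background. Then I'll compare IL6 minus buffer against both minus IL7, across donors. Starving cells could produce the same gap, so every well gets a viable count and a per-cell value. I'll harvest at 24 hours to limit deprivation, and if no gap appears, add a 48-hour point, viability permitting, before dismissing synergy.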